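Molecules removed from their normal surroundings can lose interactions that those surroundings support.

An uncleavable mutant of the protease matriptase looks dead in cells given its partner, prostasin, in soluble form. It signals well with anchored prostasin, probably because it needs a partner in the same membrane. Normal matriptase responds either way.

Similarly, Bcl-xL can stop inhibiting a calcium channel when its membrane anchor is deleted, possibly because the anchor positions it. Its relative Bcl-2 tolerates the deletion. In both cases, a tolerant control makes the simplified assay look trustworthy.

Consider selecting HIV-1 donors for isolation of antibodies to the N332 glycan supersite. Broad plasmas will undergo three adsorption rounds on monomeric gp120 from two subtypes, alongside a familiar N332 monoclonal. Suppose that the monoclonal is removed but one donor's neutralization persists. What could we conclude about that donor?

The adsorbent is again a component out of context, which demanding partners may ignore. The monomer corresponds to soluble prostasin or anchorless Bcl-xL, and the monoclonal to the tolerant controls. The donor's antibodies might need the trimer, or glycans that recombinant gp120 lacks, so a suitable donor could be rejected.

We could conclude only that these preparations fail to remove the activity. N332 remains a candidate, since as many as half of broad plasmas dependent on it may deplete poorly. Findings differ between laboratories, so check each donor against single and double supersite glycan knockouts. Select those whose titers fall consistently in more than three backgrounds, whatever adsorption shows.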